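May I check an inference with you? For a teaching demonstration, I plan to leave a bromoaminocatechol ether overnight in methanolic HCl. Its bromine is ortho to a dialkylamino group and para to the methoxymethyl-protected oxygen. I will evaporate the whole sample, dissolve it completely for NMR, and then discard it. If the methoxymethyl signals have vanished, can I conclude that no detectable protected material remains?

Whenever a highly reactive compound meets a supposedly selective treatment, unplanned products may pass for the expected ones. A modified thymine in DNA, for instance, is cut for unknown reasons by chemistry aimed at other bases, giving misleading gel bands.

Your ring may well react twice over. HCl can remove this bromine or exchange it for chlorine, which is why anyone wanting the pure bromide should generate HBr from acetyl bromide and isolate the hydrobromide.

Your question, though, concerns only the protecting group, and you are keeping nothing. A surviving methoxymethyl ether would give its characteristic signals whether the ring carried bromine, chlorine or hydrogen. Use HCl as planned and compare with the starting spectrum. If those signals are absent, your conclusion holds.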